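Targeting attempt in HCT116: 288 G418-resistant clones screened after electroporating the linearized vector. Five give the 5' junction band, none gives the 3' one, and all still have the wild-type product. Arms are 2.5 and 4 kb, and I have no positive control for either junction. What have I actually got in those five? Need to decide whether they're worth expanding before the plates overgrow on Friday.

You have five unresolved candidates. My best bet is that the 3' PCR isn't working, especially if it spans the 4 kb arm, since without a positive control its failure says little. Five in 288 is a believable targeting rate, and heterozygotes should retain the wild-type product. Keep all five: move them to 24-well plates now, then freeze some and make clean DNA.

The other possibilities are one-sided recombination, including a vector that copied the 5' flank and integrated elsewhere, or a PCR artefact. Confirm that your genomic primers lie outside the arms, repeat the 5' PCR alongside parental DNA with and without a trace of vector, and sequence the bands.

For the 3' side, use a long-range polymerase, about 100 ng of purified DNA, an annealing gradient and roughly five minutes' extension. Test your external primer on parental DNA with a partner just upstream of that arm. If this similarly sized product fails, redesign the primers or try 3% DMSO. If it works, retry the junction with two different cassette primers.

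Clones with both junctions confirmed by sequencing are worth taking forward, with a neo copy number check for extra insertions. If the 3' side stays blank, a Southern with an external probe will settle it. Freeze the original plates before Friday too, since your uncontrolled 5' screen may have missed some.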